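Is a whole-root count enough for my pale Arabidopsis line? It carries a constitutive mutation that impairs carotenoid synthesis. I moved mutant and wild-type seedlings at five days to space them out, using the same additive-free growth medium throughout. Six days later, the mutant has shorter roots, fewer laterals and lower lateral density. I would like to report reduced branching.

Older and younger stretches of a root can respond differently when carotenoid synthesis is blocked partway through growth. Moving untreated seedlings onto fluridone, for instance, adds laterals to existing root, apparently through a short-lived auxin rise, while suppressing them on subsequent growth. That calls for separate counts on either side of the tip's position at transfer.

Your mutation acts throughout life, and both sets of plates contained the same medium. Nothing began inhibiting the pathway on day five, so that position marks no change in carotenoid supply. Your whole-root comparison is appropriate.

Report emerged laterals per seedling and primary root length for both genotypes. For density, divide the count by the distance from the root–shoot junction to the youngest emerged lateral. Keep unbranched seedlings as zeros in the counts, noting that this density is undefined for them. Account for replicate plates in your statistics.

Fewer laterals is the expected direction for lifelong carotenoid deficiency, and you can report it as such. Complementation or an independent allele would tie the phenotype to your gene.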